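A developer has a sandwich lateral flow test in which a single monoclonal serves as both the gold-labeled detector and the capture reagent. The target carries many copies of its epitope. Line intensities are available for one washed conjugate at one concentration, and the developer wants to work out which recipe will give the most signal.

A line forms when antigen arrives carrying gold and still offering a free epitope. Roughly, then, signal follows labeling multiplied by capture probability. More antibody per particle or more particles can raise the first term while lowering the second, even with washed conjugate and repeated epitopes.

The product can therefore move either way, and labs disagree: optima may lie near optical density (OD) 0.5 or at a background limit around OD 4–6. Locate yours by crossing 0.5–2 times the minimum stabilizing loading with OD 0.5–8 at constant volume. Select the strongest stable condition whose blanks stay clear.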